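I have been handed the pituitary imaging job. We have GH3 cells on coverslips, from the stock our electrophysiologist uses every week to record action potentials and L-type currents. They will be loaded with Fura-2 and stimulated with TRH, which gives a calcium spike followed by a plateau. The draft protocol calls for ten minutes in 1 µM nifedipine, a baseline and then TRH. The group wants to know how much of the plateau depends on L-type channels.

My first question is whether I can trust a baseline taken after the drug has gone on. In lung fibroblasts and some other non-excitable cells, nifedipine can raise cytosolic Ca²⁺ by itself. The evidence is limited, but an unseen rise could lift the baseline or drain stores and so pass for channel block. With such cells I would first look for depolarisation-evoked entry and image the whole wash-in.

These cells, though, fire action potentials, and their L-type currents are recorded weekly. The target is established, and nifedipine should lower Ca²⁺ entry by blocking it. The draft protocol is appropriate, so I will run it as follows.

1. I will load all coverslips alike and alternate nifedipine with matched vehicle through each day.

2. I will preincubate for ten minutes in the dark and keep the reservoir wrapped, since ultraviolet light degrades the drug.

3. I will collect two minutes of baseline, taking brief 340/380 pairs every five seconds, and then apply TRH with the drug or vehicle still flowing.

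4. After subtracting background at each wavelength, I will calculate each cell's ratio R and its response, ΔR = R − R₀, where R₀ is the mean before TRH.

5. I will measure the spike and the plateau separately, using a plateau window fixed in advance. This matters most here, because the spike comes largely from stores and would dilute an effect on entry.

6. I will average cells within each coverslip and use coverslips as replicates. Fractional inhibition is 1 − (mean plateau ΔR with nifedipine / mean plateau ΔR with vehicle).

I will list resting ratios too, since blocking entry during spontaneous firing may lower them. I can then report a reduced plateau, with its confidence interval, as evidence of an L-type contribution.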